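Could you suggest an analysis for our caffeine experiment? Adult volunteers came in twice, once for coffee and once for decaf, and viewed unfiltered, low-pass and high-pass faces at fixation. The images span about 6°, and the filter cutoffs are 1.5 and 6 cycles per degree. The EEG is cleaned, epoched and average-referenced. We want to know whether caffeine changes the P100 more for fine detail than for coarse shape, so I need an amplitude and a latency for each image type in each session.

Measure the P100 at PO7 and PO8 for all three image types, after confirming that each gives a positive peak there.

The customary sites, O1, Oz and O2, can all swing negative at P100 time when faces are small, central and high-pass filtered. Fine detail evokes an early occipital negativity, which is the likely cause. Including those channels would cancel part of the positive response in the very condition you care about, and removing Oz alone would leave the problem in place.

1. Plot a grand average for each image type and session at Oz, O1, O2, PO7 and PO8, with scalp maps near 100 ms. Keep them separate, since two positive responses can conceal a negative one in a combined trace.
2. Retain only sites with a positive-going peak throughout. Base this on polarity and shape, regardless of where caffeine seems most effective.
3. Set one search window for the whole experiment. Begin with 60 to 140 ms, and extend it if any peak lacks room on both sides. Labs disagree on whether the high-pass P100 is earlier or later, and smaller or larger, so build in no expected order.
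4. For every volunteer's average in each condition and session, record the amplitude and latency of the highest local maximum, separately at each electrode.
5. Compare the picks with the waveforms. Each must precede the N170, the trough at P7 and P8 between 130 and 200 ms. Flag missing peaks and examine them for reversed polarity. If picks gather at a boundary, widen the window for everything and repeat.
6. Analyze both measures with drink, spatial frequency and hemisphere as within-participant factors. The interaction of drink and spatial frequency addresses your question.

Evidence for the reversal is mixed across labs, so let your plots determine whether O1 and O2 are usable. Some overlap may persist laterally, which means an earlier peak would not prove faster processing.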